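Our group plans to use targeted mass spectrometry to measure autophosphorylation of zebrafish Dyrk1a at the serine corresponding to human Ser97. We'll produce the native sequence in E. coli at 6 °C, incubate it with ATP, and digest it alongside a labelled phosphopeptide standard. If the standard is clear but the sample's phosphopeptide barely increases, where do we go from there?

Before changing the instrument, consider that your preparation delays a reaction by delaying maturation generally. Anything required upstream may be delayed with it, leaving no product for even the best detector to find.

Human wild-type DYRK1A made at this temperature gains no p-Ser97, probably because activation-loop tyrosine phosphorylation is held back too. I suspect the same of the fish enzyme, though that is unestablished. A flat result therefore wouldn't show a species difference.

The human protein responds when expressed at 6 °C as Y319E or Y319D, while acidic changes at Tyr321 make it aggregate. Align the sequences and test both substitutions at each matching tyrosine, starting with the Tyr319 counterpart. Compare expression temperatures, include human Y319E as a positive control, and select a soluble variant whose phosphopeptide rises only with ATP.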